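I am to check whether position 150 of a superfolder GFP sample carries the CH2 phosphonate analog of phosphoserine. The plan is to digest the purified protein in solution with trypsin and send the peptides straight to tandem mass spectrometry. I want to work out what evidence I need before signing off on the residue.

If I were measuring incorporation on a Phos-tag gel, I would stop early and score the analog GFP band, which sits far above the still-merged serine and phosphoserine forms. But this digest goes directly into the spectrometer, so gel mobility and run length play no part. I need a peptide about 2 Da lighter than its phosphoserine counterpart, with fragment ions placing that difference at position 150. I'll add the analog to the search, run the usual digest, and assign the residue from the spectra.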